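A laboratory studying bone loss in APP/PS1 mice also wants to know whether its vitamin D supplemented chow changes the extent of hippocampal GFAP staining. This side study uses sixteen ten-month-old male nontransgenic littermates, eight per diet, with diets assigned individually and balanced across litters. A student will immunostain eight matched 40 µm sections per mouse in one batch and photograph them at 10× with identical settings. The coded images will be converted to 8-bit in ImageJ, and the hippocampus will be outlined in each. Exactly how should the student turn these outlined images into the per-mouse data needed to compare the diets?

Extent of staining suggests area fraction, which works when stained processes stand out from background and a given intensity means the same thing in every image. I have matched sections, one staining batch and identical camera settings, so a common cutoff is defensible. The APP/PS1 colony makes me think briefly of astrocytes clustered around plaques, but these are nontransgenic littermates, so I have no reason for a plaque-based analysis.

Would ordinary hippocampus give enough signal? Its astrocytes express GFAP well at baseline, so it should. At 10× in 40 µm sections, overlapping processes will merge, making the result a projected coverage. That applies equally to both diets and suits the question better than counting cells or tracing branches.

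I do need the intensity scale to survive processing. If the originals are 16-bit, ImageJ scales the conversion to each image's display range, so that range has to be common. Automatic thresholding of each image would likewise move the cutoff with the amount of staining and could absorb a real difference. One threshold chosen while the images are coded avoids this.

Then there is the unit of analysis. Diets were assigned individually and balanced across litters, so neither shared assignment nor family is masquerading as diet. The eight sections are subsamples of one animal. Summing their areas before dividing accounts for differences in outline size and leaves eight values per diet.

I would convert all images using one fixed scale, choose one threshold separating processes from background on a spread of coded images, and apply it throughout. Record GFAP-positive area and total area within each outline. For each mouse, divide summed positive area by summed outlined area and multiply by 100. Then decode and compare eight mice against eight with Welch's t-test, reporting the difference and confidence interval. I am confident this standard analysis fits.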